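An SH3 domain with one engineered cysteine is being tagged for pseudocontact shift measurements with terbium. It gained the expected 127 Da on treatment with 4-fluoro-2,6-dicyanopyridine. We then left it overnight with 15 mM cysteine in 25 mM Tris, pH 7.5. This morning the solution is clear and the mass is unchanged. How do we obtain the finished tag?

Add salt and far more cysteine before suspecting oxidation. Unlike related cyanopyridine ligations, this condensation barely proceeds with dilute cysteine in salt-free buffer. Salt alone usually gets you just one of the two additions.

Repeat with 50 µM protein in **0.5 M cysteine, 300 mM NaCl**, 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5. Allow 30 minutes at 25 °C. Proteins may differ in their response to salt, so verify a total gain of 335 Da before desalting. A gain of 231 Da means that one nitrile remains.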